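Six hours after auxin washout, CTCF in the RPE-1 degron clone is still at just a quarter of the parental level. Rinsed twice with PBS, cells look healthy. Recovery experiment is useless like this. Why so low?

Most likely six hours is too short, and leftover auxin is delaying the start. CTCF has to be made afresh, and full recovery can take a day or two.

- Two quick rinses can leave enough ligand to keep degradation going, especially with 5-Ph-IAA. Wash three times for five minutes in warm complete medium, then change it again at 30 minutes and two hours. With wild-type OsTIR1 and IAA, 100 to 200 µM auxinole helps block residual activity.
- Resynthesis may be slow, particularly once RPE-1 cells become contact inhibited. Keep them subconfluent in full serum, and use the lowest dose and shortest treatment that deplete fully.
- The clone may start well below parental levels because of tagging or basal degradation. Compare it with its own untreated level, since a quarter of parental could already be substantial recovery. If wild-type TIR1 is causing leak, switch to F74G.

To separate these, blot parental cells, the untreated clone and samples at 0, 6, 12, 24 and 48 hours after washout. Also put medium collected six hours after your current wash onto untreated degron cells for two hours. If their CTCF falls, you have carryover, although a negative result doesn't exclude ligand retained inside cells.

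If recovery is still too slow, restore CTCF from a doxycycline-inducible copy lacking the degron.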